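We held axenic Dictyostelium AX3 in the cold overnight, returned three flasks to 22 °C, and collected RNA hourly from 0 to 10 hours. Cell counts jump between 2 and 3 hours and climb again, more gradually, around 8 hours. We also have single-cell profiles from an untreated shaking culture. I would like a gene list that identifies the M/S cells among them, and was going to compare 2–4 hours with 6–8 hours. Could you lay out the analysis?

Change the contrast to 5–7 hours for M/S against 3 hours for G2. Your proposed comparison could give you the signature backward.

Although the first division is sharper, it poorly reproduces the M/S program of untreated cells. By 3 hours, ribosomal protein genes and other G2 growth markers are already peaking. M/S transcripts rise ahead of visible division, tending to peak at 5–7 hours and drop by 8. Your intended mitotic group would therefore hold the growth peak, and your reference would hold much of the M/S peak.

1. Plot all time points, but exclude 0–2 hours from the contrast.
2. Convert each adequately detected gene to a percentage of its summed normalized expression over the series. Retain it if its maximum exceeds its median by more than 1.5 median absolute deviations, and bin it by peak hour.
3. Cluster the untreated cells separately and take markers with AUC above 0.8. Look for a cytokinesis cluster and one enriched for translation and oxidative phosphorylation.
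4. Run a hypergeometric test of each marker set against each bin, with genes measured in both datasets as background. Adjust the windows to these overlaps. Annotation alone can mislead, because the 1-hour bin also looks mitotic.
5. Using your flasks as replicates, keep genes that peak in the M/S window and are significantly higher there than in the reference. Score cells by their average scaled expression of these genes.

Confirm that the signature rises before the second division, falls afterward, and is not mostly ribosomal. Roughly 30% of cells may score highly, probably because late G2 is included.

The evidence for these hours is thin, and the contrast has not been benchmarked as a classifier. Your clusters helped choose the windows, so validate with a PCNA reporter if you can.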